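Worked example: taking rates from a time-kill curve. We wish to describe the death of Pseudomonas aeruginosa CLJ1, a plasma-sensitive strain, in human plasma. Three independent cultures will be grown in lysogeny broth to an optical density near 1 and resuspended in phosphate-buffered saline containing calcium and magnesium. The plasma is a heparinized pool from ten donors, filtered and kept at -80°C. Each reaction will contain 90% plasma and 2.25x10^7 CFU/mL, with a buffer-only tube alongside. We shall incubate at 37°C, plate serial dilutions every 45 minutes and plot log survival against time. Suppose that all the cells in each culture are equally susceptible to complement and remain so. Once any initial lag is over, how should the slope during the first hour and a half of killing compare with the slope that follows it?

A cell leaving broth for buffer loses its nutrients but keeps the envelope that complement attacks. On entering plasma, it accumulates C3b, convertases and finally membrane attack complexes, which accounts for any lag. Thereafter, by assumption, a survivor is just as vulnerable as its dead neighbours were. Its chance of dying each minute changes only if the plasma changes.

The main concern is therefore that earlier victims consume the complement, leaving ordinary cells to survive in exhausted plasma. However, 90% plasma supplies roughly a hundred million C3 molecules and ten million of each terminal component per bacterium, whereas killing takes perhaps hundreds to thousands of pores. Even allowing for wasteful activation and continued deposition on dead cells, consumption would have to be enormous to erode that reserve. Exhaustion is a real concern in dilute plasma or with much denser inocula, but is unlikely here.

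The cell also waits at 37°C while complement slowly decays. Nearly undiluted plasma should nevertheless remain strongly bactericidal for a few hours, and ordinary anticoagulant heparin leaves the necessary calcium and magnesium available. At sampling, prompt dilution effectively ends new attack, so colonies reflect survival at about that time.

The two slopes should therefore be approximately equal. A constant fraction dies in each interval, giving a straight line of log survival against time, with a death rate constant of −2.303 times the base-ten slope. This holds until counts reach the detection limit, which a sensitive strain may do quickly, and points at that limit should be excluded from the fit.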